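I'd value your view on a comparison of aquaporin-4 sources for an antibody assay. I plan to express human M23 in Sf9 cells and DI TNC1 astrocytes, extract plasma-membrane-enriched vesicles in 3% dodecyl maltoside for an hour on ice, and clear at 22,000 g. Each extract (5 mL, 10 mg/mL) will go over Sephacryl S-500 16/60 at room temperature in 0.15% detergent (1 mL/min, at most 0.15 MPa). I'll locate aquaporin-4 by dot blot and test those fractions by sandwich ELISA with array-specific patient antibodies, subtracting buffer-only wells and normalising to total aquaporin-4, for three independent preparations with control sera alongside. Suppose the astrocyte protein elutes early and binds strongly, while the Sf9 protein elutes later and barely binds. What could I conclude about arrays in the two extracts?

Sephacryl S-500 separates very large particles, so arrays should elute ahead of free tetramers, while your antibodies independently recognise tetramers packed together. Could the early material just be aggregate that survived the 22,000 g spin? Size alone wouldn't exclude that, but disordered aggregate shouldn't bind array-specific antibodies strongly, provided the control sera stay low. Normalising to total aquaporin-4 also rules out lower Sf9 yield as the explanation.

I'd therefore conclude that the astrocyte extract contains large, antibody-reactive arrays, whereas the Sf9 extract contains mostly tetramers or small assemblies. Whether Sf9 arrays never formed or came apart in detergent remains open, but with this preparation, astrocytes are the better antigen source.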